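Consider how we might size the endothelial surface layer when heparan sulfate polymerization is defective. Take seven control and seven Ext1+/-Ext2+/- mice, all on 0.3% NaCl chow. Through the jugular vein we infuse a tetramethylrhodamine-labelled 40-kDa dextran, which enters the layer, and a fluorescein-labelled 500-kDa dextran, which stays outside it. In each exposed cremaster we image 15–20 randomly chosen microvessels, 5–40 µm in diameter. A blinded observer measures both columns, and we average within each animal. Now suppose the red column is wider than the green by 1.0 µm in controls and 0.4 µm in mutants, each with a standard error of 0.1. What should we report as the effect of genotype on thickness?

Let's draw the vessel in section. The red column extends beyond the green at both walls, so we halve each width difference, giving 0.5 µm in controls and 0.2 µm in mutants.

Could vessel size explain that gap? Suppose thickness rises by roughly 0.01 µm per micrometre of diameter. We would need the groups' mean diameters to differ by about 30 µm, nearly our whole range. With over 100 random vessels per genotype, chance should give a mismatch of only 1–2 µm, worth about 0.02 µm in thickness.

We also lose 40-kDa dextran through the kidney over tens of minutes, while the larger tracer persists. However, it crosses a submicron layer in seconds to minutes, and dimming mainly adds noise if we set edges relative to each column's brightness and time both groups alike. Finally, these gaps approach optical resolution, roughly 0.3 µm, but averaged edge positions can be measured more finely, and any fixed offset between colours cancels between genotypes.

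We should report a layer about 0.3 µm thinner in mutants, 0.20 ± 0.05 versus 0.50 ± 0.05 µm, roughly a 60% reduction. The difference has a standard error of 0.07 µm and a 95% confidence interval of about 0.15–0.45 µm.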